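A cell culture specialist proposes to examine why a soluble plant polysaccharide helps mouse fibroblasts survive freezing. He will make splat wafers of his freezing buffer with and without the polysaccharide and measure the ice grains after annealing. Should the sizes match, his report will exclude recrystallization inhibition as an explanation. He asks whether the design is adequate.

The design needs fibroblasts in it before it can support that exclusion. Sodium hyaluronate shows why: at about 136 kDa, it has no evident effect alone, but combined with 8% sheep red cells, which also look inactive, it cuts grain size by roughly 40%. That is established for the red cell system, and fibroblasts with a plant polymer call for a direct test.

He should add fibroblasts in buffer and fibroblasts with polysaccharide, using the dose and density in his cryovials. All four groups need at least three independent replicates and identical freezing and annealing. He should average the ten largest grains per field and compare each polysaccharide group with its matching control. A known inhibitor must also reduce grain size with and without fibroblasts, since cells might conceal a real difference.

With those controls working, inactivity in both pairs is grounds to explore other explanations first. Equal inhibition means that cell-free wafers suffice. If inhibition emerges chiefly with fibroblasts, he should list it as a candidate and include them from then on.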